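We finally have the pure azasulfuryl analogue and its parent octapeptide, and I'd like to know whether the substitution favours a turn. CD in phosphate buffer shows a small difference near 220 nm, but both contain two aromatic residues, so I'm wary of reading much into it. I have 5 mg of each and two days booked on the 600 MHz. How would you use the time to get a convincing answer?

I'd spend one day on each, comparing NOEs, amide temperature coefficients and couplings. Use about 2 mM peptide (1 to 1.5 mg) in matched phosphate buffer near pH 5, with 10% D2O and DSS. Check a tenfold dilution for aggregation.

At 283 K, collect an 80 ms TOCSY, a carbon HSQC and an overnight 250 ms ROESY, since NOESY signals can vanish at this size. Then record proton spectra every 5 K from 278 to 308 K.

A convincing result is new or stronger contacts between residues two or three apart across the substitution, supported by an amide coefficient less negative than about −4.5 ppb/K and changed couplings. Shifts alone are weak evidence, because sulfuryl and aromatic groups perturb them. If both look disordered, CD3OH may reveal a weaker, solvent-dependent preference.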